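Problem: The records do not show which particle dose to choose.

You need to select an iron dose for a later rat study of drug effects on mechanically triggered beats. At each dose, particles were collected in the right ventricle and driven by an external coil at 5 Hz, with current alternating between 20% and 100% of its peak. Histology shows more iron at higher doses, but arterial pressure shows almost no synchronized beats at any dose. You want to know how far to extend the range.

Correct the waveform before choosing a dose. A current that never falls below a fifth of its peak can hold particles against the wall throughout the cycle. This gives excellent histology and almost no pacing, apparently because beats are triggered when loosened particles strike the tissue. The flat dose curve therefore cannot tell you how much iron is needed. A drug study run this way would also have almost no capture for the drug to suppress.

1. Set the baseline to zero and leave it there for most of the cycle. At 5 Hz, use a square pulse lasting 40 ms at twice the collection current, then 160 ms off. Long pulses with short breaks fail much as a holding current does.
2. Verify the release. Record coil current and use a low-coercivity core. Estimate the fall time as inductance × current change / driver voltage, aiming for about 20 ms or less.
3. Begin with 15 mg of roughly 8 µm iron. Apply a steady field of about 0.2 T and 42 T/m during injection and for another 30–60 seconds.
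4. Confirm the cause by trying the original program and then the corrected one on the same injection. The appearance of capture shows that this dose was already sufficient to pace.
5. Repeat the dose series with the corrected program, counting synchronized arterial pulses. Coil artifacts make ECG counts unreliable.
6. Choose the lowest dose that gives repeatable capture, and design the drug measurement around the opening seconds of pacing. Expect runs to end within roughly twenty seconds, and an occasional animal not to respond.

Fading probably reflects washout, which has to be tolerated. To check, compare unwashed cryosections from hearts frozen before and after pacing with a magnet in place. Evidence for the exact timing is thin, so settle it in your pilot and keep it fixed across doses and drug groups.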